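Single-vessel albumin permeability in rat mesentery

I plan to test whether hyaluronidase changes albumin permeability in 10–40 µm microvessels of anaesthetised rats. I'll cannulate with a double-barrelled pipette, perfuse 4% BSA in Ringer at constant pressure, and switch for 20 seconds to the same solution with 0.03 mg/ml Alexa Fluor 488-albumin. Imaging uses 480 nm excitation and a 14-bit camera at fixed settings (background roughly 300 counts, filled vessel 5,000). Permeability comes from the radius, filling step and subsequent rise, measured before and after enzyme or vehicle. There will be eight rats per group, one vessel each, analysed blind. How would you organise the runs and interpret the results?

Let's start with what we calculate: permeability is half the radius times the subsequent slope, divided by the filling step. Brightness cancels provided fluorescence tracks the amount of tracer. Could quenching or saturation break that? Our tracer is about 0.45 µM, so absorption across 40 µm is negligible, and any quenching between dyes on one albumin is a constant factor. At 5,000 of 16,383 counts, we also have ample camera headroom.

Free dye deserves a thought because it escapes much faster than albumin. At roughly a hundredfold higher permeability, 1% contamination could double the initial slope. Freshly purified tracer should keep that small.

Hyaluronidase could also enlarge the filling step by opening glycocalyx space to albumin. Fully opening a 0.5 µm layer would add roughly 20% in our smallest vessels and 5% in the largest. Partial opening would do less, so this matters mainly for a marginal result.

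We can therefore go ahead. We randomise rats to enzyme or vehicle, favour similar venules, and take about three baseline fills, washing to background between them. After a fixed treatment time, we repeat at identical pressure, temperature and camera settings, recording radius and step size again. We then compare each rat's log after-to-before ratio between groups. A larger ratio with enzyme means increased apparent albumin permeability, which includes any albumin carried by water flow. Similar ratios with a narrow interval argue against a substantial change, though we would want evidence that the enzyme removed hyaluronan before calling it dispensable.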